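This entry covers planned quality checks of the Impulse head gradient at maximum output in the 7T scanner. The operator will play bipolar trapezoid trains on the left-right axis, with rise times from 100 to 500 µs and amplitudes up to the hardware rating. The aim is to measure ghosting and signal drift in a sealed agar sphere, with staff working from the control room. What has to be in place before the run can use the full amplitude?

Only the normal equipment checks are needed. When a person is inside this coil, the left-right axis stimulates the face well below bench and simulated thresholds, so human limits must come from scanner measurements. Agar has no nerves, and the hardware ratings alone govern this run.

1. Center the sphere at isocenter and pad it firmly, because vibration can mimic instability.
2. Let it reach room temperature, so that warming or cooling of the gel does not look like drift.
3. Confirm that gradient cooling is running and the magnet room is empty, since these trains produce heat and loud noise.
4. Load the approved phantom protocol. Respect the amplitude, slew rate and duty cycle ratings and the forbidden resonance bands, which protect the coil.
5. Acquire a low-amplitude reference, so that load-dependent changes can be recognized.
6. Keep the protocol labeled for phantoms only, and restore the human settings at the end, so that the next participant is scanned under the proper limits.

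Run the series to full rated amplitude without stimulation testing.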